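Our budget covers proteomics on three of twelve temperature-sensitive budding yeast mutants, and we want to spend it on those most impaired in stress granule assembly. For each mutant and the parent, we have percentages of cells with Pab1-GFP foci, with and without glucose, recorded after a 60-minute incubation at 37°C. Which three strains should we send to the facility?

Let I be normal induction, the starved minus fed percentage. In a simple model, heat leaves a fraction h of that response and gene inactivation leaves m. The parent shows Ih and the mutant Ihm, so their gap is Ih(1 − m). An hour at 37°C can shrink h, letting noise decide your ranking.

Therefore remeasure after 10 minutes in prewarmed 37°C medium, or try an hour at 33°C. These timings are thinly supported, so verify that h, shifted divided by unshifted parental induction, approaches one. Otherwise reduce heating without lengthening starvation. Send the mutants whose loss upon shifting most exceeds the parent's.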